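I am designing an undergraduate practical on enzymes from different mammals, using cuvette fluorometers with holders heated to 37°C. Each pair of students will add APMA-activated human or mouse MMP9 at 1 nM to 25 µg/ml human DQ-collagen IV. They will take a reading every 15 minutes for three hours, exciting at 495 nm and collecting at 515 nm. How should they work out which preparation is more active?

Change the substrate before you write the worksheet. With your present design, the human cuvettes should brighten while the mouse cuvettes will probably match a no-enzyme blank. Students would conclude that the mouse protein is inactive, although it may cut other substrates perfectly well. The difficulty lies in pairing that enzyme with human collagen IV, so expect it in a cuvette just as in a microplate.

Give the class DQ-gelatin at 25 µg/ml and have them read every minute or two for 30 minutes. Supply a blank and several dilutions centered on 0.25 nM human and 1 nM mouse enzyme, explaining that these amounts are not themselves a measure of relative activity. Students should plot initial slope against concentration, keep the proportional region, and divide each blank-corrected slope by its enzyme concentration.

Collagen IV could make a useful side demonstration of how apparent activity depends on the substrate. Rehearse both enzymes on both substrates first, because the mouse enzyme's failure is thinly documented and its cause is unknown.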